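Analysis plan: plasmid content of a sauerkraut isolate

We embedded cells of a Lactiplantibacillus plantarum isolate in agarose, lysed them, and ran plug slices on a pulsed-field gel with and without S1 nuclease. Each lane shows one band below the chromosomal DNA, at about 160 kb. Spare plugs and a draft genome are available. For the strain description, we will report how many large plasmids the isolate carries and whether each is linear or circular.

We will treat the band as a minimum count. A similarly sized circle could remain in the untreated well and join the visible band once S1 opens it, producing this same picture.

1. We will investigate every unplaced contig, especially those with replication genes, and test candidate circles by outward PCR and junction sequencing. Differing contig lengths will not exclude overlap, because linear plasmids can assemble short.
2. As the main test, we will blot both lanes, wells included, with a unique probe for each candidate, checked for cross-hybridization. If one probe marks the band in both lanes while another shifts from well to band after S1, two plasmids share that position.
3. Because some circles band without S1, we will also cut each candidate once, far from its putative ends. One full-length fragment will indicate a circle, and two shorter fragments a linear plasmid, although a probe may detect only one.

An exact count will require a validated assembly that agrees with the gel. Until then, we will report "at least one plasmid of approximately 160 kb, possibly linear; a co-migrating plasmid cannot be excluded."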